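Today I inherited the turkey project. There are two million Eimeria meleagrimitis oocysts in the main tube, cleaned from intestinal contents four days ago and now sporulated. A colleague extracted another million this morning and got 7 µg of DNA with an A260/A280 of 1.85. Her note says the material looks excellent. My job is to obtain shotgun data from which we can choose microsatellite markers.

Seven micrograms is far too much for a million oocysts. They should contain roughly 0.5 µg, so over nine-tenths of that extract is probably turkey or bacterial DNA, which absorbance cannot distinguish. Sequencing it would buy me very few parasite loci.

What the main tube needs is time. I will hold it, unfrozen and agitated, in 2% potassium dichromate near 21°C until about day 35. Foreign DNA apparently decays under those conditions, and the bulk of the benefit still lies ahead even though sporulation is over. I can hope for about an order of magnitude more nuclear depth. Nor will I pay for it in organellar reads, since nuclear replication during sporulation at least keeps pace with the organelles.

The support for this interval is thin and comes from E. tenella, so I will track nuclear copies per nanogram by qPCR each week. At the plateau I will rinse the oocysts, break them with beads and extract. I should expect a smaller yield then, and be pleased by it.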